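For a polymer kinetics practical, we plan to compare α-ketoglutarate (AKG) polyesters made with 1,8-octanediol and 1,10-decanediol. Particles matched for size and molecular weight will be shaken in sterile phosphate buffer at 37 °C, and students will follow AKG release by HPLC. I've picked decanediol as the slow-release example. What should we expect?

You're slowing degradation by swapping a building block, which also swaps one of the breakdown products. That can spoil an experiment when something living responds to the product. With pre-osteoblasts, for instance, decanediol particles suppress differentiation while octanediol particles promote it, probably in part because of diol toxicity. In such work, tolerability has to govern the choice.

Your tubes, however, contain only particles and buffer, and release is itself the result you want. There is nothing for the diol to injure, so choosing by hydrophobicity is appropriate. A longer hydrocarbon segment generally admits less water and leaves fewer ester bonds per gram.

Expect the decanediol particles to release more slowly, by a margin that the students will have to measure. Keep your chosen pair, sample both on the same schedule, and plot the fraction of total AKG released.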